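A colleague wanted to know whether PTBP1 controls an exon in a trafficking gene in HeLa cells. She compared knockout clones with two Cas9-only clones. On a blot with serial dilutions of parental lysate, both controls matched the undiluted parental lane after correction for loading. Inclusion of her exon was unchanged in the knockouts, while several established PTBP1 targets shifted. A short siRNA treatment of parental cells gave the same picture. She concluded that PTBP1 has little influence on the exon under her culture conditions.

Her conclusion is sound. A null from this design becomes misleading when the control clone has come through selection with much less of the protein than the original line. The experiment then spans only the interval from a low dose to zero, and any exon that needs a normal dose looks unresponsive. A visible band alone would not exclude that.

Here, however, the controls were read against diluted parental lysate and matched the full-strength sample. The difference between control and knockout therefore covers the range she cares about, from normal PTBP1 to none. The established targets show that her assay detects lost regulation, and the agreement with siRNA argues against adaptation during cloning.

She should finish the ordinary analysis. For each sample, she can calculate included/(included + skipped), then report the difference between genotypes with its confidence interval. The blot and the known targets belong in the same figure. There is no reason to derive new controls or titrate the protein, and her sentence can stand as written.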